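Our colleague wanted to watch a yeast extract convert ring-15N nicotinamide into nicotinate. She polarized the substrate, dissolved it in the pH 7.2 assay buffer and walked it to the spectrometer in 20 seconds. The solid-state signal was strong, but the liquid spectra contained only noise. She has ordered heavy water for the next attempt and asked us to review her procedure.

The assay buffer is the first suspect. At neutral pH, this nitrogen loses its polarization within seconds in the weak field between instruments. Heavy water will not save it, and in base it can worsen both lifetime and polarization.

She should transfer in ordinary water at pH 12–13, which requires neither a carrier magnet nor a protective additive. Although the pKa is only 3.35, the lifetime is still lengthening well past pH 9. A suitable solvent is 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH at pH 13. She should check the pH after dissolution.

Her enzyme needs neutrality, so she must add pretitrated acid at the magnet, mix thoroughly, combine with the extract and acquire immediately. A few seconds of shaking in the stray field can cost most of the signal, while incomplete mixing gives two peaks. Base also produces nicotinate, so she should keep it out of the stock and run an extract-free blank.

This remedy has little replication and mixed results elsewhere. She should first confirm it with an unneutralized shot.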